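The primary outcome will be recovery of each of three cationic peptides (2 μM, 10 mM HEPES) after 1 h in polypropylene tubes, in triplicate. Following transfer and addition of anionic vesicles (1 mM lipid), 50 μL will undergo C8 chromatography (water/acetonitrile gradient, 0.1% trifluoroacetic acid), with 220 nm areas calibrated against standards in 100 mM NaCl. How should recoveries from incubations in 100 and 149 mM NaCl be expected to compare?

During the hour in the tube, each peptide repeatedly meets the wall, and at 2 µM there is so little material that adsorption can remove a substantial fraction. On polypropylene, binding is largely hydrophobic, with some electrostatic contribution. Extra salt could weaken attraction to any negative surface charge, or let adsorbed peptides pack more closely. However, both solutions already screen charge well: the screening length falls only from roughly 1.0 to 0.8 nm. A large effect would require a peptide poised near an aggregation threshold, which nothing here suggests.

On transfer, the peptide meets a pipette tip and another wall, where more can be lost. Once vesicles arrive, at 500 lipids per peptide or thereabouts, they should capture most of what remains and protect it from further adsorption. Peptide left in the original tube stays behind, so the loss you want to measure is preserved. Handling losses, including any in the standards, could shift absolute recovery but should affect both salt conditions similarly.

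The standards contain less salt than one set of samples, but the peptide experiences that difference only briefly on the column. NaCl washes through near the void, while trifluoroacetic acid and acetonitrile release the peptide from the lipid and govern its elution. Its 220 nm response should therefore be the same.

Expect approximately equal recoveries in 100 and 149 mM NaCl for each peptide, with any difference probably comparable to your triplicate scatter. Recoveries may be well below 100% and may differ considerably among the three peptides.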